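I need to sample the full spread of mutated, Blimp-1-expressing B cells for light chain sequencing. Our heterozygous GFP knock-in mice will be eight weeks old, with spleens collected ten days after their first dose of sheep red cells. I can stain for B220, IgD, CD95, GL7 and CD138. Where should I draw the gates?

Each gate is a pass-or-fail test, and one modeled on familiar positives can systematically reject unfamiliar ones. In drug-site mapping, requiring the drug to displace a labeling probe can exclude real pockets, possibly because both molecules fit together.

Requiring high GL7 would do that to my later-stage cells, since GL7 seems to fade as Blimp-1 increases. I would recover a misleadingly immature sample.

So within B220-positive, IgD-low, CD95-positive cells, I'll keep all GL7-positive reporter cells and let brightness decide the rest. Bright cells with little or no GL7 are mutated and go in. GL7-negative dim cells, mostly germline on the sparse evidence available, stay out, along with conventional B220-intermediate plasma cells. I'll verify this by sequencing a few keepers and rejects.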